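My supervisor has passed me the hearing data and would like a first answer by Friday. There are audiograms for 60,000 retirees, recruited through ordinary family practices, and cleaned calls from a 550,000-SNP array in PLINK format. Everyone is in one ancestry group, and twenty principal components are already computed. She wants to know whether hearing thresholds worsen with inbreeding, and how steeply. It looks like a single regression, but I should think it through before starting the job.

Ordinarily I'd use F_UNI from `--ibc`, but among outbred people much of its spread is just common alleles pairing by chance. If the damaging recessives are mostly rare, as seems likely, that flattens the slope.

Instead I'll call homozygous runs of at least 1,500 kb and divide each total by 3,000,000. This F_ROH goes into the hearing regression with age, sex and the components. F_UNI should recover only about var(F_ROH)/var(F_UNI) of its slope. Not everyone finds this, so before Friday I'll test that ratio and run a model containing both.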